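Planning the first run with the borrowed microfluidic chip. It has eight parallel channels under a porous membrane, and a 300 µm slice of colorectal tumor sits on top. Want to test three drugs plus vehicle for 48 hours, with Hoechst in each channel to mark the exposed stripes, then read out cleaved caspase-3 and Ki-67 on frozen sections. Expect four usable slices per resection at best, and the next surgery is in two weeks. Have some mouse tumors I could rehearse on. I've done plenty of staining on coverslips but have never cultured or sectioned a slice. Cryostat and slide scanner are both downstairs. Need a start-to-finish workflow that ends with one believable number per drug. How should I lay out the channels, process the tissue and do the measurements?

I'd run all four conditions on every slice, section across the stripes, and report each drug's cleaved caspase-3 difference from vehicle. Rehearse everything twice on mouse tumors, including 1 µM staurosporine as a positive control.

1. Alternate four treatment channels with four medium-only spacers to limit crosstalk, rotating positions between slices. Match DMSO at 0.1%, and leave Hoechst out of the spacers so the stripes stay distinct.
2. Collect tissue in cold medium with antibiotics and amphotericin. Embed in 3 to 4% low-melting agarose and vibratome within a few hours. Fix an offcut as your baseline.
3. Prime away bubbles and culture at 37 °C with the top exposed to humidified air and 5% CO2, using the owner's flow rate. Add Hoechst 33342 at about 10 µg/ml for just the last two hours, since prolonged exposure is toxic.
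4. Notch a corner and photograph the stripes on the chip. Rinse, fix in 4% PFA for two hours, sink in 30% sucrose overnight, and freeze on edge in OCT. Keep the membrane attached if it is disposable.
5. Cut 10 µm sections perpendicular to the channels, at three to five levels 200 µm apart. Air-dry in the dark and scan Hoechst with no buffer, mountant or coverslip. Even after fixation, wetting can spread the dye to all nuclei and erase your stripes. In rehearsal, check this by scanning a section before and after wetting.
6. Stain adjacent scanned sections for cleaved caspase-3 and Ki-67, each with pan-cytokeratin and a nuclear stain. DAPI is fine now, since the dry scans hold your stripes.
7. In QuPath, align each stained image to its dry scan by tissue edges and holes, and transfer the stripe positions. Score cytokeratin-positive cells blind, in a fixed band such as 20 to 120 µm above the membrane. Aim for 500 cells per stripe, excluding folds and luminal debris.
8. Subtract the same slice's vehicle percentage from each drug's, then average across slices, showing all four values. Treat Ki-67 as secondary. One resection still represents only one patient.

Believe an effect when it repeats across slices and vehicle tissue still looks healthy beside baseline. If controls deteriorate in rehearsal, shorten to 24 hours. If stripes merge even on dry sections, quarter the slices and treat them on separate inserts.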